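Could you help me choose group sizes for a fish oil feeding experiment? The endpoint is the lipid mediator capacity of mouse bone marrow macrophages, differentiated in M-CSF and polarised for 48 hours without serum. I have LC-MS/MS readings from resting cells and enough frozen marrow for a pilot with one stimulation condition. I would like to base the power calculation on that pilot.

Your variance estimates need quantifiable signals. The usual A23187 pulse (2.5 µM, 15 minutes) can leave these cells' products near detection limits, so run the pilot with sterile-filtered *Staphylococcus aureus*-conditioned medium, which generally yields more COX and 5-, 12- and 15-LOX products. Apply 1% v/v for 3 hours at 37 °C in PBS containing 1 mM calcium chloride. Experience differs among labs, so confirm viability and each class's induction over 1% uninoculated broth. Then calculate group sizes from the between-mouse variance, and keep that batch for the main experiment.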